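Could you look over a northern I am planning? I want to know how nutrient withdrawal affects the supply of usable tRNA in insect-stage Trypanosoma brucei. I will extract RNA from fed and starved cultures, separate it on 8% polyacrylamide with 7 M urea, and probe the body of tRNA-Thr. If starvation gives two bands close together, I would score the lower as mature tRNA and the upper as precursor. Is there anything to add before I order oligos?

Add an adapter and a splint to your order, and change the labels. In these starved cells, on this gel, tRNA-Thr missing its 3′ CCA runs above the intact molecule, although it is three nucleotides shorter. Your scheme would report tail removal as a processing backlog.

Deacylate both RNA samples with mild alkali and divide each in two. Ligate one portion to the adapter, using a splint that demands a complete CCA end, and leave the other unligated. Run them side by side and probe the body. The band that moves on ligation has the tail. An extra band that survives deacylation is not charged tRNA, and leader and trailer probes will test your precursor idea.

I would change my mind about your upper band if it shifted on ligation while the lower stayed put, or if it bound a precursor probe. If the shift is unclear, check ligation efficiency and sequence the excised bands.

Barring those surprises, label the upper band tailless and report upper/(upper + lower) as the trimmed fraction.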